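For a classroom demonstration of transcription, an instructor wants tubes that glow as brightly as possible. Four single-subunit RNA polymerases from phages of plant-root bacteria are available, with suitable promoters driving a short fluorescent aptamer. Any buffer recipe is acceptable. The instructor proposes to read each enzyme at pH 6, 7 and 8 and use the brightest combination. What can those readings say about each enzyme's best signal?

Whole-unit titration assumes that signal changes gently between readings, so it can skip a narrow peak. Some mined T7 and SP6 relatives have one: their aptamer fluorescence at pH 6.5 is roughly two to six times that at 7.5. Most of the gain vanishes by 7, and the signal can be low at 6 too.

Two low flanking readings therefore cannot exclude a high middle one, and these four enzymes need testing directly. Measure each at 6.5 and 7.5 as well, in buffer that holds those values, and give the class the brightest combination.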